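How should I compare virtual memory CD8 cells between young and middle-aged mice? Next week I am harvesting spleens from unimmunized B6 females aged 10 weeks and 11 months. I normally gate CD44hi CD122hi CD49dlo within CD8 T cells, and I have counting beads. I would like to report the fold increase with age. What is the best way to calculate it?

Most people would divide the older group's count by the younger group's, but that can exaggerate the gain. Your gate includes Ly49+ regulatory cells, which peak at about your older age. They also seem not to share virtual memory cells' need for T-bet, so genotype comparisons suffer too.

Add anti-Ly49 clone 14B11 in a separate channel, count both fractions in every mouse, and calculate your ratio from Ly49− cells per spleen. Experience varies between labs, so check that your Ly49+ cells are enriched for Helios and whether their share shifts with age.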